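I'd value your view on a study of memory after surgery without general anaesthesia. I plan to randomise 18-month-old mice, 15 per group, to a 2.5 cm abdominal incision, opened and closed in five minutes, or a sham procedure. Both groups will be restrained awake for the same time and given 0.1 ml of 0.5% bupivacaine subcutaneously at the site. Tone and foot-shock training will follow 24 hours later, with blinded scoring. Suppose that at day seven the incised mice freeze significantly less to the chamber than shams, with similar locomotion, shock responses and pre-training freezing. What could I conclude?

In fear conditioning, a mouse learns to associate a foot shock with both a tone and the chamber in which it occurs. Later freezing in the chamber measures contextual memory, which depends heavily on the hippocampus as well as the amygdala. Because memory is inferred from immobility, the test is interpretable when the groups feel the shock similarly and have a similar tendency to move.

The main thing to consider here is the wound. Bupivacaine lasts only hours, so the incised mice may be sore at training, which could in principle alter their response to the shock or their activity. To produce a false memory deficit, though, it would have to make the shock less effective or make them more active at testing. Your similar shock responses, locomotion and pre-training freezing argue against both. By day seven the wound should be well on the way to healing, and any remaining discomfort would tend to increase immobility, the opposite of what you observe. Restraint stress and bupivacaine exposure are shared, while randomisation and blinded scoring protect the comparison.

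You could therefore conclude that abdominal surgery under local anaesthesia impairs contextual fear memory in 18-month-old mice, measured at day seven, and that general anaesthesia is not required for this impairment. The effect belongs to the surgery as a whole, including the inflammation, pain and stress that follow it. Since training takes place after the operation, the deficit could lie in forming, consolidating or retrieving the memory.

Report the difference in freezing with its confidence interval, together with the tone test. Preserved freezing to the tone would point to a relatively selective hippocampal deficit, while a reduction in both would suggest a broader impairment of fear memory.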